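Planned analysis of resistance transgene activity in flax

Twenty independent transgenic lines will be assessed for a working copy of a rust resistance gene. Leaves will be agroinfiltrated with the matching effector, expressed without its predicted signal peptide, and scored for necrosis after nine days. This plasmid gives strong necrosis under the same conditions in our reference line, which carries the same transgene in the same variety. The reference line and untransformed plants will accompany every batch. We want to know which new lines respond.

The usual approach scores responses to one mature-form construct, and its flaw is that a genuine rust effector can lose its activity in flax when the predicted signal peptide is removed. That matters when an untried construct is used to reject a candidate. Our plasmid already triggers strong necrosis through this receptor in this variety, so neither missing residues nor poor accumulation is disabling it. We will therefore use this construct alone, classify each line against the batch controls, and advance the lines that develop necrosis.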